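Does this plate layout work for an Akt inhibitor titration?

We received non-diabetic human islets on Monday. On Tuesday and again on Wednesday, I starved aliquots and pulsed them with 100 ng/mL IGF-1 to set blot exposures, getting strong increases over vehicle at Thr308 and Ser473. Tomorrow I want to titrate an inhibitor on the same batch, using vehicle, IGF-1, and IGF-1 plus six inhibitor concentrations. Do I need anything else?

Keep the IGF-1 pulse exactly as you ran it, and use it as your positive control. Transported human islets often respond poorly because mTOR/S6K1 feeds back on IRS, and that is when co-treatment with a sensitizer such as MSDC-0160 is worth trying. Your batch has responded twice at both sites, so it needs none. Normalize phospho-Akt to total Akt and fit the curve as usual. Experience with both the resistance and the rescue varies between labs, so check ligand alone again with each new donor.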